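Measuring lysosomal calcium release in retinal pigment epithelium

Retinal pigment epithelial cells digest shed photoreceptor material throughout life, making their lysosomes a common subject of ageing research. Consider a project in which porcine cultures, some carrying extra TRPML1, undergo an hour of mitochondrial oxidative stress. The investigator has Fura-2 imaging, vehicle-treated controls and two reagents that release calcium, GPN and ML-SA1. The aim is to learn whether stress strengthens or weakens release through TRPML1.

A partly drained tank can deliver a stronger flow if its tap opens wider. Likewise, lysosomal release follows the approximate relation:

Release rate ∝ number of channels × open probability × Ca²⁺ driving force.

GPN bypasses TRPML1 and roughly gauges the tank. ML-SA1 works the tap, producing a peak as release outruns removal. Lasting oxidation favours channel opening, so it can lower the first signal and raise the second. Extra copies of the channel do not rule this out. Judging release from store size alone can therefore reverse the conclusion.

Begin by finding an ML-SA1 dose that leaves room for a larger response. Challenge separate sister cultures with each reagent in Ca²⁺-free medium supplemented with 1 mM EGTA. Measure peak height above baseline and express it as a fraction of the corresponding vehicle response.

Next, consider the results together. Reduced GPN and increased ML-SA1 responses suggest sensitized channels with a standing leak. A decline in both favours depletion, although sensitization may be concealed, particularly in nearly empty lysosomes. A decline confined to ML-SA1 favours fewer or inhibited channels.

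Verify the interpretation by patching whole endolysosomes, so that the pipette controls the lumen. Look for greater basal current in overexpressing cells and greater evoked current at native expression. If ROS are responsible, adding 5 mM N-acetylcysteine or substituting zebrafish TRPML1.1 should remove most of the basal increase. Inhibition may require as much as 50 μM ML-SI3. Finally, test the stressor acutely and examine lysosomal pH, preferably with something more sensitive than LysoTracker.

The leak is deduced rather than observed, and ER calcium may contribute to GPN signals. The antioxidant and zebrafish controls were developed for currents, so check their imaging behaviour, and the size of any enhancement, in these cultures. Enhancement is not expected for constitutively open TRPML1, or for TRPML2, TRPML3 or TPC2.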